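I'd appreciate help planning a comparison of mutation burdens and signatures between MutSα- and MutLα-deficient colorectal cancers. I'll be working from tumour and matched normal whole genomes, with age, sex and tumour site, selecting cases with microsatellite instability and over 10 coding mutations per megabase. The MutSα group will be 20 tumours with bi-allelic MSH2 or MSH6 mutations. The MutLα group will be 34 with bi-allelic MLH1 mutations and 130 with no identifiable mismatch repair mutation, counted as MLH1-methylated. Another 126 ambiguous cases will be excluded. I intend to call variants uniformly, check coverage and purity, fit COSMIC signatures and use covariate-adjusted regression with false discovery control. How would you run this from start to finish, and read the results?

My first question is whether methylation can be inferred without measuring it. That shortcut relies on MLH1 silencing explaining most unstable tumours lacking repair mutations, and colorectal cancer is exactly where this holds. Hidden MSH2 defects could contaminate the 130, but even ten would shrink the group difference by only about 6%.

I also wonder about COSMIC fitting, which needs distinguishable signatures. The mismatch repair signatures overlap and can trade mutations with SBS1. These genomes supply ample mutations, though, and raw spectra provide a direct check, so this limits individual attributions without undermining the comparison.

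I'd therefore go ahead. I'd confirm groups using germline, somatic, copy-number and structural calls, including EPCAM deletions, and flag POLE or POLD1 proofreading mutations. I'd avoid treating MSH6 repeat frameshifts alone as causal, since instability itself produces them. Enrichment for BRAF V600E, older age and proximal site would support the presumed methylated group. After uniform calling and quality checks, I'd count substitutions and indels separately per callable megabase, fit one restricted signature set, and regress burdens and exposures on group, age, sex, site, purity and coverage, controlling false discoveries. I'd then repeat with only the 34 MLH1-mutant tumours and inspect MSH2 and MSH6 separately.

I'd expect heavy burdens in both groups, plausibly with more CpG C>T changes under MutSα loss, since that complex recognises T:G mismatches. Differences visible in raw spectra and against both MLH1 subgroups support a complex-specific effect. Those confined to the 130 point towards the biology of sporadic methylated tumours.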